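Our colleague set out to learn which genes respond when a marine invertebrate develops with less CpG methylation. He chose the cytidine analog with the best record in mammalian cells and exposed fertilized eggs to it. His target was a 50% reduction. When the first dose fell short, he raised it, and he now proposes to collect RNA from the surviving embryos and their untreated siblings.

Raising the dose to reach a fixed target risks producing an expression profile of poisoning. Cytidine analogs behave unpredictably across invertebrates and can wreck development while leaving methylation essentially unchanged. Even zebularine, the preferred analog in Owenia, removes only a few percent there. In Nematostella it is highly toxic, whereas the non-nucleoside GSK-3484862 removes most methylation and leaves embryos looking normal.

He should start again with several compounds side by side, including GSK-3484862 at around 5 µM and zebularine at 10, 25, 50 and 100 µM, each with matched solvent controls. In at least three independent crosses, he should score development and measure methylation by shallow enzymatic methyl sequencing with conversion controls. The right treatment is the lowest dose that reproducibly lowers methylation while preserving gastrulation and the body plan.

For 80% power, he then needs roughly 8(s/d)² + 2 crosses, where d is the observed loss and s is the standard deviation of the paired differences. Attributing expression changes to that loss will still require independent evidence, such as genetic disruption.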